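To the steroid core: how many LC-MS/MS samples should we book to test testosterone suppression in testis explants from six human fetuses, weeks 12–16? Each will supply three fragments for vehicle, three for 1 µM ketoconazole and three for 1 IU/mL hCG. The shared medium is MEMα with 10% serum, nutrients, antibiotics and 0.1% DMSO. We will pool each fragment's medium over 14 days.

Variation between donors is the usual concern, but each of yours supplies its own controls.

Before counting, we looked at your use of a stimulant and an inhibitor of the same pathway. Extra drive can make up for a partial block, which is probably why hCG can hide ketoconazole's effect in these explants. For that, both must reach the same tissue. Your hCG has its own fragments, so the comparison stands as designed, and tissue of this age makes enough testosterone unstimulated to show inhibition in 14-day pools.

Book 54 samples, plus standards. Express suppression against each fetus's mean vehicle value, and run a paired test across the six fetuses. Laboratories' results with this model are mixed, so read that test first to confirm suppression, and keep hCG in its separate arm as planned.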